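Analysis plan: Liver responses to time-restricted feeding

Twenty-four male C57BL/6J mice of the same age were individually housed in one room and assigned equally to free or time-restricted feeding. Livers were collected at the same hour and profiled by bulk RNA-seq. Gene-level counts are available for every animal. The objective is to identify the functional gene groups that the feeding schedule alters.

The GSEA permutation scheme will be fixed by diagnostics before any enrichment results are viewed. Inbred animals can be uniform enough for abundant genes to receive extreme signal-to-noise ratios (SNR). Permuted labels do not reproduce those extremes, so spurious enrichment is possible even with twelve mice per arm.

We will obtain edgeR dispersions from raw counts and calculate SNR = (μ1 − μ2)/(σ1 + σ2) after median-of-ratios normalization. SNR will be displayed as boxplots for consecutive blocks of 1,000 genes ordered by mean count.

Continued widening above a few tens of reads will trigger preranked GSEA, using signed SNR for all expressed genes, the unweighted statistic and gene-set permutation. Stable spread with dispersions predominantly over 0.1 will retain phenotype permutation. At intermediate dispersions, the plot will govern.

Significant sets will be examined for reliance on a few highly expressed leading-edge genes. Because gene-set permutation ignores correlation, and its overall advantage is unproven, principal findings will also be tested with camera and any disagreement reported.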